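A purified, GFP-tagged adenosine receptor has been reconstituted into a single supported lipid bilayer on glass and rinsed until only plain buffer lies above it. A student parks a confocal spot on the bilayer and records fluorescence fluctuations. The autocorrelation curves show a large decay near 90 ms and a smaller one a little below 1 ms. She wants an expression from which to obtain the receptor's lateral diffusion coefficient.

Begin with what the focus contains. In cells, it includes tagged receptor on internal membranes, whose diffusion can produce a millisecond decay resembling blinking. This rinsed bilayer has no such pool, so the usual model applies.

Movement in a plane through a Gaussian spot contributes 1/(1 + τ/τD). Blinking, with dark fraction T and relaxation time τT, is independent of movement, so the factors multiply:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞

Here N is apparent particle number and G∞ is the offset. Assign the faster decay to blinking and calculate D = w₀²/(4τD) from the calibrated spot radius w₀.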